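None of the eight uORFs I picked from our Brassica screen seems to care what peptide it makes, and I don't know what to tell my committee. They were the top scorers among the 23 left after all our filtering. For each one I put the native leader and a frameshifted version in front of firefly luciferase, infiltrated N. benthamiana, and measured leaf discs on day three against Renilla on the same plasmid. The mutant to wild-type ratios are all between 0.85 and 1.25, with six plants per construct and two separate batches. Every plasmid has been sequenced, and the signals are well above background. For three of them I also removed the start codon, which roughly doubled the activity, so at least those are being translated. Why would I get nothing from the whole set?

My best bet is that you tested conditional uORFs without their triggers, though eight negatives also make me suspicious of the filtering. The start codon mutants show that your assay can detect a twofold change. I'd consider these causes, in order.

1. The signal is missing. Many conserved uORF peptides stall ribosomes in response to a metabolite, such as sucrose, polyamines, phosphocholine or ascorbate. Choose treatments from each main ORF's function, and float discs from the same leaf with and without treatment for 6 to 24 hours. Start with the three you know are translated.

2. The screen removed the best candidates or ranked the wrong ones highly. Similarity within Brassicaceae can simply reflect recent ancestry, so look for conservation in distant families, synonymous changes and a conserved C-terminus and stop position. Also check any filter that discards uORFs matching annotated coding sequence. Real regulators can be fused to the main ORF in about a quarter of homologous transcripts, so filter on the fused fraction, starting with a cutoff of 0.3.

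3. The frameshifts spared the important residues. Translate each mutant and confirm that the conserved region, especially the last 10 to 20 residues, really changes while the stop stays put. Rebuild any that fail.

4. The host or expression level masks the effect. Try day two with Agrobacterium at an OD600 of about 0.1, and fall back on Brassica or Arabidopsis protoplasts.

Before cloning more candidates, trace known peptide-dependent uORFs, such as those of bZIP11 and SAMDC, through your pipeline. That takes an afternoon, and if they drop out, you should fix that step and reselect. Then assay the bZIP11 leader and its frameshift with and without about 6% sucrose, including an equimolar sorbitol control. If that pair responds, your system can detect peptide dependence.

Tell your committee that none of the eight shows appreciable peptide dependence under the conditions tested, that three repress translation regardless, and that these checks will help separate candidate selection from assay conditions. Some may truly be peptide-independent, as most uORFs are.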